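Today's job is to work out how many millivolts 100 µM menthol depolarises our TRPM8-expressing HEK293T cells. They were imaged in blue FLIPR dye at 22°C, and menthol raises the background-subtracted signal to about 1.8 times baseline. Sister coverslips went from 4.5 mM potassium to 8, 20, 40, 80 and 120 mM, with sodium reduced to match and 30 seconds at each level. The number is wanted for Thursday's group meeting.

The answer is ΔV = (25.4 mV/|z|) × ln(1.8), so everything hangs on z, the dye's apparent charge. I can get its magnitude as the slope of log fold-fluorescence against ln(K/4.5), using natural logs and fitting an intercept. I will drop the 8 mM step, since Nernst behaviour is unreliable below about 10 mM.

Before fitting, I should decide what each outcome would mean. A slope near the expected 0.7 would give about 21 mV, potentially within a tenth or so of a clamp measurement.

A slope of 0.3 would give about 50 mV, and I would not present that without electrical verification. Being HEK cells does not make these potassium-dominated. If the steps move them much less than Nernst predicts, the dye looks insensitive and menthol's effect is exaggerated twofold or more. Perforated-patch clamp during imaging would settle it, and would also test the thinly supported 0.7 benchmark.

A magnitude of 1 or higher would give 15 mV or less, probably too little. Textbook permeabilities in the Goldman-Hodgkin-Katz equation can cause that error by narrowing the calculated voltage span, so I am leaving them out.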